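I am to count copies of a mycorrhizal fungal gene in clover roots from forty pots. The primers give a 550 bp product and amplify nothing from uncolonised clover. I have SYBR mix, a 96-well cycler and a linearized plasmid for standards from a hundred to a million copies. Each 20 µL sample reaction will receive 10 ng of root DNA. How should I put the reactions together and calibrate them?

Stray amplification of plant DNA is the obvious fear, but these primers give no product from clover alone.

What gives me pause is that my references and my unknowns would hold the same target in very different surroundings. A calibration transfers only if both respond alike, and when a signal is multiplied at every round, a modest difference in rate grows into a large error.

Here the root wells would contain 0.5 ng/µL of DNA, while even the top standard would contain just a few picograms in all. If the standards amplify more slowly, they will cross the threshold late for their copy number, and I will credit the roots with too much fungus.

That happens with long SYBR amplicons in soil and microbial work: nearly DNA-free wells can amplify much less efficiently, behind a respectable standard curve. The reason is unproven, and for roots it is only my suspicion, so I'll test it.

I'll check pUC19 for primer sites, then try it as carrier at 0, 0.025, 0.05 and 0.1 ng/µL final on high and low standards and a few root extracts. I'll export fluorescence without baseline subtraction and get each well's efficiency from LinRegPCR. If the standards lag without carrier, I'll take the lowest dose that closes the gap, probably around 0.05 ng/µL, and put it in the master mix for every well, blanks included.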